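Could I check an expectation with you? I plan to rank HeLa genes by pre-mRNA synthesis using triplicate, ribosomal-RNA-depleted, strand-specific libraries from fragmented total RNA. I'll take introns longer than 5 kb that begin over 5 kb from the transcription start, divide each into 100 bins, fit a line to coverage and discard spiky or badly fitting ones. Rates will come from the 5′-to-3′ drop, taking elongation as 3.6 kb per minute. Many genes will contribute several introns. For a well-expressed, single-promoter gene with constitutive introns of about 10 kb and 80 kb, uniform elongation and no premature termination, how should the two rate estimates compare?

I'll start with where the gradient comes from. Sequence near an intron's 5′ end exists for longer than sequence near its 3′ end, by the time the polymerase takes to cross. That is about 2.8 minutes for 10 kb and 22 minutes for 80 kb. The drop in coverage is proportional to synthesis rate times this transit time. Waiting for splicing adds a constant level along each intron and leaves the drop unchanged. With one promoter and no premature termination, both introns see the same polymerase flux.

If I got a wrong answer despite clean fits and matching triplicates, I'd first look at the units. A bin spans 100 bases in one intron and 800 in the other, so treating slope per bin as slope per unit length would create an eightfold difference. But converting the drop with a speed in kb per minute requires the intron's physical length, which removes that factor, provided I use mean per-base coverage in each bin.

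Next I'd wonder about partly digested lariats, since directional decay could add a smooth, reproducible gradient that passes the filter. To matter, digestion would have to take a substantial fraction of the transcription time and run mainly in one direction. Excised introns are generally cleared quickly after debranching and can be attacked from both ends, so I'd expect a minor contribution. Even a steady directional digestion speed would alter both slopes by the same proportion.

So I expect the two rate estimates to agree within noise. The 80 kb intron should show about eight times the total drop, but the same slope per kb, and dividing each drop by its transit time gives the same relative synthesis rate. The 10 kb estimate will be noisier, so I'd weight by fit precision when combining them.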